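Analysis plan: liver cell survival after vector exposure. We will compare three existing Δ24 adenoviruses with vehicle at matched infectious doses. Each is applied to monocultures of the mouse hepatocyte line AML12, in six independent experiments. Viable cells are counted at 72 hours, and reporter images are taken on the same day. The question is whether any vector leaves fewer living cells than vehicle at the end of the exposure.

We considered whether an earlier measurement is required. It would be if these vectors were injected intravenously into mice and assessed by serum enzymes. There, capsid-associated death of Kupffer cells, the liver's macrophages, accompanies an early rise that can clear before any injury linked to viral gene expression appears. Such work needs bleeds at about 12 hours and at 48–72 hours, with a pilot to check timing because findings vary among laboratories.

Our wells contain only a hepatocyte line. They have no Kupffer cells to lose, and our endpoint is the number of surviving cells, which does not depend on catching an enzyme before it leaves the blood. The single 72-hour count therefore stands.

We will average technical replicates within each experiment and analyse log counts by ANOVA, with treatment as the factor and experiment as a block. Dunnett's test will compare each vector with vehicle. Results will be reported as ratios to vehicle with 95% confidence intervals, and conclusions will be confined to these cultured cells.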